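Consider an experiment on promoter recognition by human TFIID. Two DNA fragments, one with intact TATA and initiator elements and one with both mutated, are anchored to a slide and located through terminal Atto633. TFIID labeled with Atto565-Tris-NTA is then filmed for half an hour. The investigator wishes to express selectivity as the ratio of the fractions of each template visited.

This ratio is trustworthy only if visits reflect binding to DNA. Atto633 has been reported to attract Atto565-Tris-NTA, producing events exactly at template positions, where off-target subtraction misses them. If a fraction p truly binds and a fraction a independently shows sticking, the observed fraction is p + (1 − p)a, which pushes the ratio toward one.

Because bleaching leaves potentially sticky remnants, the dye should be physically removed. Place a unique restriction site about six bases from the labeled primer's 5′ end, clear of the TFIID footprint. Map both templates and fiducial beads under weak illumination, then digest in the dark without moving the stage. Wash, reimage, correct drift, and exclude spots that remain fluorescent. Only then add TFIID, scoring visits at the stored coordinates. Stain a spare digested chamber to verify DNA retention.

The interaction is known only qualitatively, for one dye pair on one surface. Compare cut and uncut mutant DNA with labeled protein and with free label, and omit digestion if cutting makes no difference.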